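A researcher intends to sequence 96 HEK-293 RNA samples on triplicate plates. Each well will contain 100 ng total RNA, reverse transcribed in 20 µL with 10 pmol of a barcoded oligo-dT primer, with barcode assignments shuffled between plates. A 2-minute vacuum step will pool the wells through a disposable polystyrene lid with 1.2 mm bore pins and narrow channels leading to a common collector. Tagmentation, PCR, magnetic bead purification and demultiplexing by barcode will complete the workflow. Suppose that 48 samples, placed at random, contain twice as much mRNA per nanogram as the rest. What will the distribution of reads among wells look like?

The reads should form two clusters about twofold apart. The 48 mRNA-rich samples will together take roughly two thirds of each plate's reads, or about 1.4% each, and the others about 0.7% each, with ordinary technical scatter around both values.

Oligo-dT selects polyadenylated RNA, and 10 pmol of primer is roughly a thousandfold excess over the few nanograms of mRNA in a well. Barcoded cDNA yield therefore follows mRNA content. After pooling, all samples share the same tagmentation, PCR and purification, which broadly preserves their proportions.

Could air entering the first emptied wells leave others poorly drained? To blur a twofold difference, some wells would have to retain something approaching half their volume. However, narrow channels limit the air leak, and 20 µL needs only seconds of suction out of the two minutes allowed. A leftover microlitre would cost about 5%, and random placement keeps such losses unrelated to mRNA content. The same samples should thus show roughly double the reads on all three plates.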